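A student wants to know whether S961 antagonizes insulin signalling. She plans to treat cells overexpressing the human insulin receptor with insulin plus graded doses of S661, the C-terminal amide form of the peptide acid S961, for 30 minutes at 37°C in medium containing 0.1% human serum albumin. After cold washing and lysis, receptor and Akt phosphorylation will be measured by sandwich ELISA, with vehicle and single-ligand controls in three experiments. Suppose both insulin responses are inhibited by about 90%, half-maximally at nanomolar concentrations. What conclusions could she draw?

The material entering the assay is S661, so the first question is whether its behaviour transfers to S961. Amidation removes one terminal negative charge from a long peptide while preserving its receptor-binding sequences. That could shift potency or stability, but abolishing antagonism would require the terminus to be critical for binding, which is unlikely.

In the medium, some peptide could adsorb to plastic or be degraded. Albumin limits adsorption, and 30 minutes allows little degradation. Such losses would also weaken apparent potency, rather than create inhibition.

After receptor binding, the signal passes through phosphorylation, cold washing, lysis and antibody capture. Dephosphorylation during handling should affect all wells similarly. Bound peptide could conceivably hinder receptor capture, but that would not explain the matching fall in phosphorylated Akt. The peptide-only controls will reveal any appreciable agonism.

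She can conclude that S661 is a potent antagonist of insulin-stimulated receptor and Akt phosphorylation in these cells, and reasonably infer that S961 is too, while stating that the amide was tested. The nanomolar IC50 belongs to S661 at this insulin concentration and receptor abundance. An exact value for S961 would require testing it directly.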